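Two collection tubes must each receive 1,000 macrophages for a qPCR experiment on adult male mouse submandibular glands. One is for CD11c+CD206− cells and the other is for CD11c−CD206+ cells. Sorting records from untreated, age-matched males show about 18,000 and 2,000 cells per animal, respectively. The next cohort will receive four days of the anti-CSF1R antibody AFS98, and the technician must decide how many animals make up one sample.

A cell reaches its tube only if it was present, survived treatment and was recovered. Untreated yields capture presence and recovery, so treated yield is approximately baseline × retention. Each subset needs its own retention, because a shared developmental need for CSF1R does not imply equal sensitivity to brief blockade.

Dividing demand by supply gives animals per sample = required cells × safety factor ÷ treated yield. Round up and use the larger answer.

These baselines differ ninefold. It follows that the markedly depleted CD11c+ subset becomes limiting whenever CD206+ retention exceeds nine times its own. That is possible but uncertain. Between labs, CD206+ outcomes range from relative sparing (0.75–1.4 mg total, intravenously) to marked loss (3 mg, intraperitoneally), with no tested explanation.

Begin, then, by assuming 0.05 for both. Yields of 900 and 100, with a safety factor of two, require three and twenty animals. Budget twenty, then replace both assumptions with ratios of absolute counts per gland from a few treated and isotype males on the intended schedule. Confirm any sparing in IBA1/CD206-stained sections before calling the treatment selective.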